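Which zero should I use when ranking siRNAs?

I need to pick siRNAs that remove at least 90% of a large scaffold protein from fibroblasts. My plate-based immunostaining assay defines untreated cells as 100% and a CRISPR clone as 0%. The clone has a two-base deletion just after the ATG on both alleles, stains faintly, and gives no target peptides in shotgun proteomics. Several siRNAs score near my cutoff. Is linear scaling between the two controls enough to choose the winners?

Best answer: Your zero standard has its frameshift right beside the start codon. Such clones can keep making protein, probably by initiating at a later in-frame ATG, and shotgun proteomics can miss it.

This could change which siRNAs pass. If the clone retains a tenth of normal protein, an apparent 90% knockdown is really 81%. A tenth is only a rough ceiling drawn from one protein. Your gene might leave none or more, so measure it.

Make an independent whole-gene deletion, confirm that the locus is as intended, and show by qRT-PCR that the mRNA is absent. Stain replicate wells of this null, your clone and untreated cells on one plate. With their mean unsaturated intensities as N, M and W, the clone retains (M − N)/(W − N).

If M and N are indistinguishable, keep your scale. Otherwise, rescore each siRNA intensity X as knockdown = 1 − (X − N)/(W − N). The ranking stays the same, but borderline candidates may fail. Until you have the null, use no-primary wells as zero and treat the percentages as provisional.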